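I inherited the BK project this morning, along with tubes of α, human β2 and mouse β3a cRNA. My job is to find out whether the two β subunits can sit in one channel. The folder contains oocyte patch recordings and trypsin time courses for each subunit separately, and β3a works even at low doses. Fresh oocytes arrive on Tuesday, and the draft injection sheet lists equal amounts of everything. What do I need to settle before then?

These currents arise from whichever subunits win places on α, and β2 outcompetes β3a roughly fourfold or more. Equal amounts would therefore show me essentially β2, despite β3a's potency alone and its two- to threefold faster inactivation. I'll rewrite the sheet with 4, 8, 12 and 24 parts β3a per part β2, keeping β2:α near 1:1 and using the same stocks and oocyte batch. Then I'll convert injected amounts into an effective β2 fraction, p = sQ2/(sQ2 + Q3), fitting one advantage s across every mix before I judge shared against separate channels.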